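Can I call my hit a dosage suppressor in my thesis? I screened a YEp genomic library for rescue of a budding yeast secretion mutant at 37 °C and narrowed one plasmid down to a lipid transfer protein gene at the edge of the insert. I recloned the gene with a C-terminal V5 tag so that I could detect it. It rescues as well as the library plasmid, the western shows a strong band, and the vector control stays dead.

Not yet, because you may never have tested the normal protein. An insert ending within the gene adds a vector-encoded tail, and V5 adds a tail too. Either could rescue by changing the protein's end, which your controls would miss.

Sequence both junctions and translate any reading frame that crosses into the vector through to its stop. Above all, put the full-length, untagged wild-type gene, with its promoter and 3′ UTR, into the same vector and plate it beside your three existing strains. Claim dosage suppression only if it rescues comparably.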